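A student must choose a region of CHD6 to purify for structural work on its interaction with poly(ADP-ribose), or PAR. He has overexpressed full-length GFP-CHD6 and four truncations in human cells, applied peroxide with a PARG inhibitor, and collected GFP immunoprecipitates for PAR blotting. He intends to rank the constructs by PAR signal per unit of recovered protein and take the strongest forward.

**Can this ranking identify the right region?**

It may mislead. Excess CHD6 sharply lowers PAR production, and blocking PARG cannot save unmade polymer. A construct that binds well but retains this suppression could rank last.

**What should he measure before choosing?**

He should compare total PAR for every construct against GFP alone, with and without peroxide, keeping PARG inhibited.

**What if some constructs suppress induction?**

He should offer each extract equal amounts of immobilized biotin-PAR and compare captured GFP signal relative to input. Controls are biotin-only beads, GFP alone and GFP-CHD4, a known binder.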